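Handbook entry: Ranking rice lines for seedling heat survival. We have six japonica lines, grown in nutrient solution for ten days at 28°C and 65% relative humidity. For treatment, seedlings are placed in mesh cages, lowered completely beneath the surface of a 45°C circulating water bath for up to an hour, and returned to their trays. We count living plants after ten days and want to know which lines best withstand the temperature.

1. Give every line the same temperature and exposure, and compare survival directly. Extra humidity treatments are needed when seedlings spend days in hot air, where leaves can lose a fatal amount of water even though the roots are in solution. Here the shoots are underwater throughout heating and cannot dry out, so a second humidity would add nothing.

2. Pilot several exposure times and choose one that kills about half of a reference line. Lines cannot be ranked if everything lives or everything dies.

3. Place a thermometer among the cages and load them loosely, because a crowded load cools the bath and warms unevenly.

4. Include all six lines in each of three independent runs, with about 50 seedlings per line. This keeps differences between days from passing for differences between lines.

5. Immerse controls at 28°C for the same time to reveal any handling injury.

6. Recover all plants together and score new growth on day ten, since early leaf damage need not mean death. Report the ranking as tolerance of brief heat shock.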